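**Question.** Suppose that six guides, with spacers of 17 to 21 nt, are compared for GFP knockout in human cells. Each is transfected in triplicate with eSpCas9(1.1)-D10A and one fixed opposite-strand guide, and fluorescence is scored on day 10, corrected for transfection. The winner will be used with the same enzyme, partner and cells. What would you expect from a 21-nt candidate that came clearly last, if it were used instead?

**Model answer.** Rejecting a candidate on a preliminary screen is risky when the screen needs an activity that the application can do without, because useful candidates then score as failures. That happens when nickase guides are judged with a nuclease. A guide that is poor at producing double-strand breaks alone may still nick productively in a pair.

Here, however, the comparison already uses the final nickase and the final partner. There is no additional requirement for the guide to have failed. I would expect it to give poor knockout again, on the evidence of its pair's performance. Set it aside and proceed with the best reproducible candidate.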